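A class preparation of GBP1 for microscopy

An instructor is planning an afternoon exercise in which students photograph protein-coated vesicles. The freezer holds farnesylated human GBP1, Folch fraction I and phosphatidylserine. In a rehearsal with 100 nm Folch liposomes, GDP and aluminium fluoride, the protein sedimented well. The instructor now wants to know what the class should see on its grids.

Order brain polar lipid extract, or supplement the Folch with 25% cholesterol. Otherwise, the class will probably see naked vesicles among free GBP1 discs and striped stacks, which sediment without binding any membrane. Negative charge is insufficient, and neither the phosphatidylserine in the freezer nor PI(4,5)P2 will help. Because findings are few and inconsistent between laboratories, rehearse again with the new lipid. Check that protein-to-lipid FRET rises on activation and that vesicles acquire a border about 28 nm deep, using a lipid-free grid for comparison.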